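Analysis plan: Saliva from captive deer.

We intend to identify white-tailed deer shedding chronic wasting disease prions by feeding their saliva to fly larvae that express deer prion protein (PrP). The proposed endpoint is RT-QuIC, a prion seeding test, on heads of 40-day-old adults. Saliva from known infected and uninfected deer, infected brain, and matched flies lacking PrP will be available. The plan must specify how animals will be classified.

The natural first choice is to count seeding-positive heads. With infected deer blood, however, deer-PrP flies climb worse and die earlier while testing negative. Whether saliva behaves likewise is unsettled, but if so, we would miss shedders.

We will first run coded known salivas and brain in both lines, measuring climbing, survival and seeding. Failed controls or no response will prompt troubleshooting, and seeding will prompt testing more donors. If infected saliva harms only PrP flies without seeding, we will classify by climbing and survival against uninfected saliva, confirming positives in donor tissue.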